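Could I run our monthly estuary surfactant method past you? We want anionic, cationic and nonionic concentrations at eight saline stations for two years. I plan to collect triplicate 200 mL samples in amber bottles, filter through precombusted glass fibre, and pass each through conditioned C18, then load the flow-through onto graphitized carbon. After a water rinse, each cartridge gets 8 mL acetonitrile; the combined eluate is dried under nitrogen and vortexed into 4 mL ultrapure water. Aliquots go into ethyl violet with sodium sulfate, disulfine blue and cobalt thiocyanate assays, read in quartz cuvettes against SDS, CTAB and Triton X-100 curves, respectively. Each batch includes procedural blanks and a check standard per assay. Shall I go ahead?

Each calibration curve contains one surfactant in clean water, whereas each sample aliquot contains all three classes concentrated together, nominally fiftyfold. The method depends on those two solutions responding alike.

Sea salt could disturb dye extraction, but the cartridge rinse should remove most of it. Procedural blanks cover detergent contamination, and quartz cuvettes pose no difficulty. Differences in response among homologues are acceptable if results are understood as SDS, CTAB and Triton X-100 equivalents in the filtered fraction.

The serious problem is that anionic and cationic surfactants bind each other. Ethyl violet and disulfine blue both work by forming extractable ion pairs, so the oppositely charged surfactant competes with the dye. Concentrating everything into 4 mL of water favours that pairing and may leave insoluble material on the vessel wall. Anionics usually predominate in such waters, so cationics could appear nearly absent, while anionics would be underestimated to a lesser degree. The bias would vary with the ratio between classes and could imitate a seasonal or spatial trend. Blanks and single-surfactant check standards would still pass.

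Recovery is a second unshared error. Plain acetonitrile may leave cationics on residual silanols in C18 and anionics on charged sites in graphitized carbon. Cationics also adsorb to glass and filters. Directly prepared standards suffer none of these losses, and salinity may make the losses differ among stations.

Monitoring should wait for two changes. First, separate the classes by ion exchange while the extract is still in organic solvent, and assay each fraction separately. Second, validate the whole procedure with single and mixed surfactant spikes added before filtration, across the salinity range, so that inadequate elution or remaining masking is caught before sampling begins. Mutual masking is very likely under the present plan, especially for cationics, although its size cannot be predicted without those recoveries.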